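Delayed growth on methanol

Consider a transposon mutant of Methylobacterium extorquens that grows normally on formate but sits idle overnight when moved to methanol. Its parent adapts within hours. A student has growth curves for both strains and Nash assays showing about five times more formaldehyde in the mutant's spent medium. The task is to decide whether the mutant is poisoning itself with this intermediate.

A quick verdict of poisoning would mistake formaldehyde released for formaldehyde retained. Overloaded cells spill the compound, but cells that hold metabolites poorly can release just as much and lag without being poisoned.

To separate these cases, look inside the cells. Start both strains near OD600 0.2, since a stalled, dilute culture yields too little material. Every two to three hours, plate for survivors and pellet 5 mL at 16,000 × g. Save all the medium, resuspend the cells in a small, known volume of buffer, and bead-beat with cooling. Assay the cleared lysate with Purpald, reading at 550 nm against fresh standards. Then apply this formula:

Internal concentration = lysate concentration × resuspension volume ÷ (cells harvested × mean cell volume).

Compare entire time courses, because the parent also spikes briefly. An excess over the parent, accompanied by declining colony counts, supports poisoning. An ordinary internal level and steady counts, with abundant formaldehyde and formate outside, suggest carbon loss. Both interpretations rest on correlations in few mutants, so neither proves the cause of the lag.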